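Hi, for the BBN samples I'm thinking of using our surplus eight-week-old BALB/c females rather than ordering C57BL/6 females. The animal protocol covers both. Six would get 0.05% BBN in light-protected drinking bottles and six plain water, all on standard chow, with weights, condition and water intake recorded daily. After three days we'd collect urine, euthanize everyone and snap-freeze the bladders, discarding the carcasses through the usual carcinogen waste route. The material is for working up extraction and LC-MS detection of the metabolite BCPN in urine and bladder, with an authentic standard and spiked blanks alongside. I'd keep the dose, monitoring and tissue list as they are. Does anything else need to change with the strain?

BBN is usually given to produce tumors, and strain can affect how quickly those develop. Here it only has to supply a metabolite for three days. Its conversion to BCPN runs through alcohol and aldehyde oxidation, which BALB/c mice also perform. The concentration may differ from that in C57BL/6, but BCPN is the major urinary metabolite, and at 0.05% in the water I would expect plenty for LC-MS.

What else does the dosing do? It may make the water less palatable, and a different strain might drink less or tolerate it differently. Daily intake, weight and condition records would already reveal that, and three days leaves little time for substantial bladder disease. The bottles are protected from light, so photolysis of the nitrosamine is covered.

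Chow and the animals' own chemistry contribute background ions, and urinary proteins and salts could alter recovery or suppress the signal. But the six untreated animals share the strain, sex, age and diet, so they supply the right blank matrix. With an authentic standard and spiked blanks, those effects are part of what the method work will measure.

Snap-freezing preserves any urine left on the bladder lining along with the tissue, so some bladder signal may come from the lumen. That would matter for a claim about tissue uptake, but it applies equally to either strain and does not prevent working up extraction and detection. Handling can also make a mouse void before collection, although six animals per group and the small volumes needed give reasonable slack.

Finally, exposure makes the carcasses a disposal concern, and they are already going into carcinogen waste. Discarding them loses nothing this assay needs, since no question is being asked about other organs or cancer susceptibility. The protocol covers both strains, and using surplus animals avoids ordering twelve more.

Nothing else needs to change. I would use the BALB/c females with the dose, monitoring and tissue list as they are.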